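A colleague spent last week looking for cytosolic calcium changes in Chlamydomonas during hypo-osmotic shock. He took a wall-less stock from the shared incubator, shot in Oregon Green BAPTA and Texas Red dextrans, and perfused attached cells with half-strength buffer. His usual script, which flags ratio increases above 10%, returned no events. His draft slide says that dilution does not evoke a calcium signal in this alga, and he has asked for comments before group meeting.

Most people would also start with wall-less cells, expecting freer swelling to open more channels. Yet these strains can remain silent during a shock that makes half or more of walled cells spike. The reason is unsettled and the evidence limited, so the essential repair is to repeat the experiment with a walled wild type beside his stock.

Two other choices could hide the response even then. Half-strength buffer is too weak a stimulus, and a 10% cutoff misses most spikes, which average around 6% with these dyes.

He should allow two hours of recovery, select motile cells, and perfuse at 3 ml/min with 5 mM HEPES, pH 7.4, containing 1 mM KCl and about 300 µM free Ca²⁺. While recording at 3-5 frames per second, he should change rapidly to deionized water plus 50 µM CaCl₂. The script should flag ratios more than 3% above the fitted baseline for at least two consecutive frames, with unstimulated traces as a noise check.

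Responders should show a few brief spikes within a minute. The slide should wait for that repeat.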